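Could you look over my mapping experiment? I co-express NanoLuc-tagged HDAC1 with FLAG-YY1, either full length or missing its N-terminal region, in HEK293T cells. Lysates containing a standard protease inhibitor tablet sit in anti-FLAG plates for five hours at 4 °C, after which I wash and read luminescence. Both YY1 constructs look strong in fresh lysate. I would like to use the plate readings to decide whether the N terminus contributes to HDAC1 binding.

A dim well could mean that the shortened YY1 was destroyed during capture. Deletions can expose degradation signals, and standard tablets inhibit the proteasome poorly. Chilling may not prevent this, and fresh lysate cannot reveal it.

1. Supplement every lysate and diluent, controls included, with fresh MG-132 at 20 µg/mL. Keep the tablet.
2. Pilot MG-132 against DMSO. At zero and five hours, harvest entire wells in SDS buffer, pooling liquid and captured material. Blot for FLAG and HDAC1.
3. Divide final by starting signal. If either bait or HDAC1 falls well below one, shorten capture or adjust the inhibitors.
4. Read each lysate's input luminescence, because the two baits may affect HDAC1 levels differently. Calculate bound/input, subtract that ratio for HDAC1 expressed alone, and compare wells with similar captured FLAG. If inputs differ widely, add equal amounts of separately expressed HDAC1.

Support for this dose is thin and comes from a different protein, so let the pilot determine whether YY1 needs it.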